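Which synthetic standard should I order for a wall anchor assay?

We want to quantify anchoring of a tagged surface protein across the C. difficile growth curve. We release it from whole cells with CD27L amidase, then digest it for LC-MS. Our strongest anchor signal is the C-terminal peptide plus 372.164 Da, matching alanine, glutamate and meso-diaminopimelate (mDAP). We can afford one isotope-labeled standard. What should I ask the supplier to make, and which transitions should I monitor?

Most people would order the stem beginning with L-Ala, since that is what an amidase should leave. That probably buys the wrong isomer, whose retention and fragmentation may differ from your analyte's. Whole-cell CD27L digests can yield stems that start at D-Glu, so yours most likely has D-Glu first, mDAP next and D-Ala last. No mass accuracy can separate these candidates.

Collect MS/MS before paying. The trimmed form sheds Glu (129.043 Da) while keeping Ala, giving y ions 243.122 Da above their unmodified masses. It also loses C-terminal alanine as 89.048 Da. Losses of 71.037 and 200.080 Da would favor the L-Ala form. Trust only a consistent set of ions that cannot arise from the protein portion, and confirm attachment through mDAP using threonine-containing y ions carrying 172.085 Da.

Order whichever isomer those spectra support. If it is trimmed, build transitions around the Glu loss and the +243.122 y ions. Also watch the +301.127, +358.149 and +673.292 Da forms and their untrimmed counterparts. Evidence for trimming is narrow, so check both early and late cultures.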